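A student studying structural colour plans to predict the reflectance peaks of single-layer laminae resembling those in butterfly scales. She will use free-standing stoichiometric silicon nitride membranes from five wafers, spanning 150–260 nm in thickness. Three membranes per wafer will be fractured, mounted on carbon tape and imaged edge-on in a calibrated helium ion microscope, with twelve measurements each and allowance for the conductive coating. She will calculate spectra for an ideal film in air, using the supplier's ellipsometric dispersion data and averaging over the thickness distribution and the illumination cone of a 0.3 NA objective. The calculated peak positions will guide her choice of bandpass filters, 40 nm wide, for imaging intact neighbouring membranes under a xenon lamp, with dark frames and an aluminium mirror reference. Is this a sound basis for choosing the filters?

The accuracy needed depends on how sharp the reflectance peaks are. With a refractive index of roughly 2, a free-standing film has maxima where four times the optical thickness equals an odd number of wavelengths. As rough estimates, a 150 nm membrane peaks near 410 nm, while a 260 nm membrane peaks near 690 and 430 nm. These single-layer fringes are broad, generally wider than the filters, so small prediction errors should cost little signal.

Thickness error is the most direct risk, because peak wavelength scales almost proportionally with it. A conductive coating could inflate the apparent edge, but she allows for that. A mounting tilt of ten degrees would alter the projected thickness by only about 1.5 per cent, shifting a visible peak by roughly 10 nm or less. Shrinkage under vacuum or the ion beam could matter for a biological lamina, but dense silicon nitride holds essentially no water and should keep its dimensions at ordinary imaging doses.

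The optical model could also mislead if it described a different object from the one imaged. Here, however, the membranes really are uniform films with air on both sides, and the carbon tape and coating touch only the sacrificed samples. Neighbouring membranes should have closely similar thicknesses, and the supplier's dispersion data should describe stoichiometric material adequately. The objective admits rays up to about 17 degrees, giving a blue shift of at most roughly one per cent, which her averaging already includes.

Finally, xenon emission lines and detector sensitivity could distort apparent brightness between filters. Dark subtraction and division by the mirror image largely remove these effects, while aluminium's reflectance varies too gently across the visible range to displace the peaks appreciably.

The remaining risk of choosing an unsuitable filter appears small, since the likely errors fall well within both the passbands and the fringe widths. She can go ahead as planned, with high confidence that the calculation is adequate for this purpose.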